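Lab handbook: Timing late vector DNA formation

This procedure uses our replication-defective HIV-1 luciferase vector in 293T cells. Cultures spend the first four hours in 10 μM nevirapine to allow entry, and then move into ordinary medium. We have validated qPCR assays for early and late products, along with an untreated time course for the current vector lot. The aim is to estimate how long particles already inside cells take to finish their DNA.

Counting from the medium change would wrongly include time spent recovering from the drug in the synthesis time. Plan for a few hours of little or no increase, with late products affected most. Do not expect the waiting particles to surge ahead together.

1. Prepare untreated, pulsed and continuously treated cultures, and give them identical medium changes. The continuous arm reveals synthesis that leaks through the block and could be mistaken for a restart.

2. Harvest at the change, every hour for about six hours, and again the following day. Measure both products, and sample untreated cultures from vector addition onward. The final harvest helps separate postponed synthesis from permanent loss.

3. For each product, divide all values by the same untreated reference. Giving each curve its own maximum makes even poor recovery reach 100%.

4. Compare the pulsed slope after the change with the untreated culture's initial rise. This is the deciding check. Comparing at the same clock time can flatter recovery, since the untreated curve may already be leveling off.

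5. Vary dose, pulse duration and rinsing separately. Synthesis runs at about 1/(1 + C/0.1) of normal, with drug concentration C in μM, so retaining a tenth of the dose would slow it elevenfold. A benefit from rinsing points toward carryover. A deficit that grows with duration points toward loss of competent particles.

6. When fitting kinetics, examine the residuals after the change separately. Even a model with particle decay can overshoot. If yours does, try a lag or a fraction that never resumes, and test it against a schedule withheld from fitting.

7. Accept the medium change as a common start only if synthesis resumes promptly. Otherwise, report the interval as recovery plus synthesis. Luciferase measured days later cannot establish when copying began.

The supporting evidence is narrow and the mechanism is unknown, so repeat these checks whenever the cells or treatment change.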